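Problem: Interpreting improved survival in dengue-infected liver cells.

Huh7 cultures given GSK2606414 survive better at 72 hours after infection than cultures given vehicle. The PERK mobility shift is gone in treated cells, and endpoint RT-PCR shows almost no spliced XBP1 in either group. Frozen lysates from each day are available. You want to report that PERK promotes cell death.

Action: Probe each day's lysates for PERK and for phosphorylated and total IRE1α. Divide phosphorylated IRE1α by total, and compare drug with vehicle. If the ratio drops, report both sensors as affected and retest survival with PERK knockdown.

Reason: Spliced XBP1 and ATF4 can disappear despite continued sensor phosphorylation, so their absence cannot establish selectivity. Limited evidence from Zika-infected A549 cells indicates that this compound partly reduces phospho-IRE1α at 48 and 72 hours, though not at 24, with no selective dose apparent. Establish the direction and timing for dengue yourself.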